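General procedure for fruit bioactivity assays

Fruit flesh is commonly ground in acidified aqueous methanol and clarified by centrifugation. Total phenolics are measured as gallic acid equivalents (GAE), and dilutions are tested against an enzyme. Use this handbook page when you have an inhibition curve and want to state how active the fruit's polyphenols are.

1. Look for protein first, because a clear supernatant can still contain it. Apple flesh leaves substantial thaumatin-like protein in this solvent, and that fraction inhibits monoamine oxidase A. Crude potency in GAE can therefore overcredit polyphenols.
2. Stain a reducing 15% SDS-PAGE gel with Coomassie, loading the equivalent of 20–35 mg of flesh and a sample-buffer control. Apple's band runs near 33 kDa. Bradford alone is unreliable because polyphenols interfere.
3. If protein appears, separate it by non-denaturing gel filtration so that it remains testable. On Superdex 75, expect the apple protein around 0.6 column volumes.
4. Collect well past one volume, as the resin holds polyphenols back. Strip the last pool with 1 mL of 1 M NaOH and neutralise immediately, since alkali damages phenolics.
5. Repeat the gel and GAE measurements to establish removal and recovery.
6. Test crude extract, protein and polyphenol pools against matching buffers. Their effects may not add, so each needs measuring.

Support comes from one apple cultivar in vitro, so check each fruit and solvent. Skip separation if you claim only whole-extract activity.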